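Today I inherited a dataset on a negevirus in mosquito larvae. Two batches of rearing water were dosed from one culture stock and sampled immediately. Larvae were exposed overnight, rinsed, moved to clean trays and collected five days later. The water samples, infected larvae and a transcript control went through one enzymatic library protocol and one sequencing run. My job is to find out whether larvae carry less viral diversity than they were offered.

Two input batches sequenced beside mosquitoes remind me of adult feeding experiments. There, RNA recovered from blood can show a batch-dependent excess of low-frequency G>U, probably through oxidized guanine. I would inspect all twelve substitution types before trusting such an input, because false variants could exaggerate a bottleneck.

Here, though, the virus was offered in water, and blood appears nowhere in the exposure or sampling. I can take the water samples as the baselines without a special G>U filter.

I'll map the trimmed reads, bring the libraries to the same depth, and restrict the analysis to sites covered well in all of them. The transcript will set my error threshold, and I'll call variants in each sample on its own. From allele frequencies p, I'll compute 1 − Σp² per site and take the genome-wide mean.

Each larva then gets compared with its own batch of water, and I'll display the batches separately. If diversity is lower in larvae from both, I'll describe that as a reduction during the establishment of infection.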